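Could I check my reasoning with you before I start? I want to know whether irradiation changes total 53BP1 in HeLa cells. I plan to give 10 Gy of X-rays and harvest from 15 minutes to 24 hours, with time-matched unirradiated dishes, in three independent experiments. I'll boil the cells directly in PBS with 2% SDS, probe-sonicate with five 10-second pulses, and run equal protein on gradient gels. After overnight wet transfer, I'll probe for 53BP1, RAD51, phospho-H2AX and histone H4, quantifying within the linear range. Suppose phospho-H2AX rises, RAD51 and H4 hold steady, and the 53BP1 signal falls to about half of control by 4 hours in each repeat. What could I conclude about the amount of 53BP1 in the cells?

You could conclude that total 53BP1 falls to roughly half of the control level within 4 hours of irradiation.

My first thought is that 53BP1 binds damaged chromatin, so could it simply have become harder to extract? For that to explain your result, half the protein would have to stay insoluble and be left out of the sample. That can happen with a mild lysis followed by a spin, but boiling in 2% SDS breaks up noncovalent chromatin interactions, and sonication shears the DNA. You're also recovering H4 equally well, and histones are among the most tightly bound proteins there. So extraction isn't a credible explanation.

The rest fits too. Rising phospho-H2AX confirms the damage response, steady RAD51 and H4 argue against uneven loading or general protein loss, and the time-matched dishes account for changes during culture. With three consistent repeats in the linear range, I'd report a reproducible decrease in abundance. Whether it comes from faster degradation or reduced synthesis would be the next question.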